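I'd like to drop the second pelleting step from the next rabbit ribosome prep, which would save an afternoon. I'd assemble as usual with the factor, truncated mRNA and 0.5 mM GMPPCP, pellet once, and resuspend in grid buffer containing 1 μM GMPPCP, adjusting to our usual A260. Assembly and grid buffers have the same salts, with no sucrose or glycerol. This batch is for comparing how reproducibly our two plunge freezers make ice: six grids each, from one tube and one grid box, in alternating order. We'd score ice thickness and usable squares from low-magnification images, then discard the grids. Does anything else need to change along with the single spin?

With one spin you will carry over more free factor, mRNA and nucleotide than usual. Leftover nucleotide and RNA absorb at 260 nm, so the same A260 could mean slightly fewer ribosomes, and extra free protein can alter how the film spreads and thins. But the liquid left on a drained pellet is small in volume, and all twelve grids come from the same tube, so both freezers receive whatever difference there is. It would matter only if it made the ice so uniformly bad that neither machine could show its consistency. The usual cause of that would be carried-over sucrose or glycerol, or a salt mismatch, and your buffers rule those out.

The drop from 0.5 mM to 1 μM GMPPCP would deserve thought if you wanted a structure, since the factor might lose nucleotide and leave the ribosome. Here you are scoring ice thickness and usable squares at low magnification, where an occupied ribosome and an empty one are indistinguishable. The grids are then discarded, so nobody will later draw conclusions about occupancy from them.

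That leaves whatever could differ between the two sets of six apart from the freezer itself. Using one grid box takes care of grid batch. The sample will age during the session, and glow-discharged surfaces will gradually become less hydrophilic, but alternating the machines spreads both drifts almost evenly between them. Any slow dissociation of the complex is shared in the same way. Six grids each will reveal only a fairly large difference in reproducibility, though that would be equally true with the second spin, so the extra afternoon would buy no precision there. The absolute thickness might shift a little from what your twice-pelleted material gives, but you are comparing the machines with each other on the same day.

Nothing else needs to change. Pellet once and freeze the twelve grids as you have planned.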